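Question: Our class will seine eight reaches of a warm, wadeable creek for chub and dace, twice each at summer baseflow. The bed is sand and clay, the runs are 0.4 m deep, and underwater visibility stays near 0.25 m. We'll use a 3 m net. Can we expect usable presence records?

Best answer: Yes, you can. Pursuing nimble animals with small gear does invite the question of whether looking would work better. Fish probably evade nets while remaining in view, and in streams with about 1 m of visibility or more, snorkelers often record these minnows where seines fail.

That advantage requires an observer to see and identify the fish that the net misses. At 0.25 m, most would be hidden in the murk, and you are well inside the range where capture is the recommended approach.

Expect firm records wherever you catch them, but allow for missing many occupied reaches, since a small seine often overlooks these fish and tends to detect less in cloudier water. Seine as planned, keep the lead line on the bed, identify the catch in hand, and list empty reaches as "not detected".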